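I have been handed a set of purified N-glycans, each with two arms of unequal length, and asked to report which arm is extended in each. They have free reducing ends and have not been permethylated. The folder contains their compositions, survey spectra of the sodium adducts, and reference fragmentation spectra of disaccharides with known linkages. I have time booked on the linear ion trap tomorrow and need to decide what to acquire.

I need to trim each glycan to a C ion whose reducing end is the branching mannose, bearing just the longer arm. Then I can compare its losses of 60, 90 and 120 Da.

Above all, I must log which cut comes last. My 1→6 disaccharide pattern, about 5:3.5:1, applies if I finish by removing the core. If I finish by removing the 3-arm, that same linkage gives about 4:6:1. Subtracting the disaccharide pattern from this would conjure up a 1→3 component worth roughly 30% of the cross-ring signal.

So I will divide the 90 Da intensity by the 60 Da intensity, expecting a long 6-arm to give around 0.7 with the core last and 1.5 with the short arm last. For 1→3, I will insist that the 90 Da loss beats both others fivefold. Anything between my route's range and that threshold makes me suspect a mixture.

I will then repeat each sample with the cuts swapped. Since the route effect is only thinly documented, a known standard goes through both orders first.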